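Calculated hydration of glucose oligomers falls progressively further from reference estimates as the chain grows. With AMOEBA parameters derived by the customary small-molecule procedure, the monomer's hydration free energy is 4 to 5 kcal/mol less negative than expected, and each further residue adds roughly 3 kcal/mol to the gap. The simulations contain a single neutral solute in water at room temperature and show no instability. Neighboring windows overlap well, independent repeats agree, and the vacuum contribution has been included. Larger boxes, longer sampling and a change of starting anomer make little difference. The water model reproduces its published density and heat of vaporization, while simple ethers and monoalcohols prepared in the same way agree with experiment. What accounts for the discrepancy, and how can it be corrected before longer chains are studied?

The likeliest cause is the customary scaling of hydroxyl oxygen quadrupoles to 0.6 or 0.7 of their gas-phase values. This suits small alcohols but weakens glucose's hydrogen bonds with water, and every residue repeats the error.

I would proceed in this order:

1. Compare your oxygen quadrupoles with the unscaled values and restore them fully. If 0.7 was applied, divide every affected component by 0.7. Recompute, weighting glucose 36% α and 64% β.

2. Check the reference. Sugar hydration free energies are indirect and uncertain, and group additivity that neglects internal hydrogen bonding gives overly negative values, also producing a growing gap.

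3. If disagreement persists, test against quantum calculations. Weak glucose-water binding implicates the nonbonded terms, while wrong rotamer energies alone suggest torsions or intramolecular polarization.

4. If needed, refit the multipoles jointly to five to ten conformers from aqueous simulations, using MP2/aug-cc-pVTZ potentials and restraining hydroxyl torsions during optimization so that they cannot fold back.

5. Check the polarization groups, then validate the hydroxyl, hydroxymethyl and glycosidic torsions, refitting as necessary.

If a gap remains, tune the hydroxyl van der Waals parameters against ethylene glycol and glycerol data. Validate on glucose and the dimer, keeping the trimer as an independent test of the increment per residue. Before going longer, check solution densities and osmotic coefficients, which are better established experimentally and help expose overcorrection. Above about 0.5 mol/kg, also check diffusion, which full quadrupoles can make too slow.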